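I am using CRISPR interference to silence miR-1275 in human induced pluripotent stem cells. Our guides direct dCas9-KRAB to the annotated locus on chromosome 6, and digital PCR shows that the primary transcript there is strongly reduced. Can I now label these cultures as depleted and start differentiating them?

First quantify mature miR-1275 against cells carrying non-targeting guides. Your assay reports on one locus, but this microRNA also matches transcribed ribosomal DNA, most of which older references leave out. Search its mature sequence in a complete assembly and regard the hits as candidates, since transcription need not produce mature RNA. Labs have reached different conclusions, and chromosome 6 could supply all of yours, so check directly. If the mature RNA falls strongly, proceed. If it persists, measure it in sequence-confirmed deletion clones to distinguish incomplete silencing from another source.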